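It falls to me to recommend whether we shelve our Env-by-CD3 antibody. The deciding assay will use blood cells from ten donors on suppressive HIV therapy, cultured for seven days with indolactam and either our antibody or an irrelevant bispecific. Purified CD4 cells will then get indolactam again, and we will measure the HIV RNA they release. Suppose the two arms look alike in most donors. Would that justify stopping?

It would count against the antibody only where the assay could have shown a benefit. Indolactam pretreatment alone lowers the second response in about half of donors, and Env bispecifics add nothing detectable in those donors. If the agonist is removing or desensitizing responsive cells, real killing could be hidden, though there might equally be little killing to find.

I will therefore ask for four replicated arms per donor: vehicle, 1 μM indolactam, indolactam with 400 pM irrelevant bispecific, and indolactam with 400 pM of ours. All get antiretrovirals throughout and 1 μM indolactam at re-stimulation, with RNA measured three days later. The first pair reveals any fall, and I will group the results by it.

The crucial question is whether the irrelevant-bispecific arm is high and consistent enough to expose the reduction we need. Where it isn't, a null is inconclusive and I will try more cells. Where it is, a null counts, even after a fall. I will recommend shelving only if those informative donors show no worthwhile reduction in inducible RNA under this regimen.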